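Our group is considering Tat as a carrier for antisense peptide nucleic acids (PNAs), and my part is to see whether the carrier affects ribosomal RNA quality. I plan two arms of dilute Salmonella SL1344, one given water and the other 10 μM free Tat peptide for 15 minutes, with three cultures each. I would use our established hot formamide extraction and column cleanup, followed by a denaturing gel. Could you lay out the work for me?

Your established extraction suits this experiment. Hot formamide causes trouble when Salmonella has been treated with Tat joined to a PNA. In dilute cultures given 10 μM of that conjugate, it yields shifted 23S and 16S bands, whether the PNA is targeting or scrambled, and lysozyme followed by RLT buffer is the way to avoid the shift.

Your cultures receive only water or free peptide. Neither produces that shift with hot formamide, and there is no intact conjugate anywhere in the experiment. You can proceed in the ordinary way.

1. Grow three independent cultures and dilute each to your planned density. Divide each into two equal portions, so that every peptide sample has a water control from the same culture.
2. Add free Tat to 10 μM to one portion and the same volume of water to the other. Incubate both for 15 minutes under the same conditions.
3. Harvest the cells as your protocol specifies, keeping the timing the same for each pair.
4. Extract all six pellets with hot formamide, using your usual volume, temperature and incubation time.
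5. Clean up the extracts on your usual columns, elute in RNase-free water, and measure the RNA concentrations.
6. Load equal amounts, 60–100 ng per lane, on 6% polyacrylamide containing 7 M urea in 1× TBE. Put each Tat sample next to its water control, and stain the finished gel with SYBR Gold.
7. Compare the position, sharpness and relative intensity of the ribosomal bands within each pair, and look for smearing as you would in any assessment of RNA quality.

Prepare all six samples with hot formamide as planned, and report the comparison of Tat with water directly from that gel.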